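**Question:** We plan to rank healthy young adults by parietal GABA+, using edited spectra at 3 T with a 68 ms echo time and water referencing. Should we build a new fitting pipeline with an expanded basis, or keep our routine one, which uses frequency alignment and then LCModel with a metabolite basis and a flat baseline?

**Best answer:** Your routine model omits real signals, which can distort whatever is left adjustable. For that to happen, though, a fitted component must be able to take them up.

In default QUEST, GABA appears to do so, widening over both the macromolecules at 3.0 ppm and an unrelated feature at 3.2 ppm. The residual looks excellent, while the estimates follow differences in grey matter content less well.

You are using LCModel with a flat baseline. Under your conditions, it largely excludes the 3.2 ppm feature and tracks tissue composition about as well as fuller models. It will leave visible residual peaks, but those don't make it worse at ranking people. Keep your routine pipeline.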